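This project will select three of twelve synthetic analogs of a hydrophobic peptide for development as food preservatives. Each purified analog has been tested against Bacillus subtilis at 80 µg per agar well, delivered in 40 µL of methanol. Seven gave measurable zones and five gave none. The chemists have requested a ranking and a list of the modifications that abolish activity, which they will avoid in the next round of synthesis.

Zone size need not rise with dose for a hydrophobic peptide, and it can fall from its maximum to nothing over a tenfold increase. The existing data therefore cannot support a ranking, and the five blanks could include the most potent analog.

Before drawing structural conclusions, we will test the parent at 0.04, 0.4, 4, 40 and 80 µg, holding the volume at 40 µL. Analogs will first be compared near the parent's best dose, then across the whole series. Twofold steps around each peak will locate both limits of inhibition.

Each blank at 80 µg will be repeated beside dilutions of the same stock. If a dilution inhibits, neither degraded material nor an insensitive lawn explains that blank.

We will plot all doses, including blanks, and fit no saturating curve through a decline. Selection will consider each analog's lowest active, best and highest active doses. A modification will be listed as removing activity in this assay only if every dose is blank.

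High-dose loss is sparsely documented, so each analog's own series will determine whether it occurs.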